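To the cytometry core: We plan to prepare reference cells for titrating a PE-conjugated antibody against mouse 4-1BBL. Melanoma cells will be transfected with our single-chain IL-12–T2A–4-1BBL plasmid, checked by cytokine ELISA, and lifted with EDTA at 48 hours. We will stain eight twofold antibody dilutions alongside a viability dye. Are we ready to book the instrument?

We usually ask about trypsin damaging the epitope, but your EDTA harvest avoids that. Your reference antigen, though, is encoded behind a secreted protein in one continuous frame. Antigens with a cytosolic N-terminus can fare very badly there while secretion proceeds as usual. Interference from the upstream signal peptide during membrane insertion is one suggested cause, so far unconfirmed.

For 4-1BBL following IL-12, expect hardly any positive cells at any dilution. With the ELISA indicating good transfection, you would probably blame a sound antibody.

Please hold the booking until you have a plasmid with 4-1BBL first. Keep the whole ligand apart from its stop codon, add no signal peptide, and place T2A and IL-12, with its p40 leader, afterwards. Bring cells given separate plasmids at the same total DNA too, which should show whether the remnant affects your antibody's binding. Once a trial stain of intact ligand-first cells gives a clear positive population, run the full titration.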